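Add a bacterium to irradiated soil, watch the colony counts climb, and it is tempting to conclude that your strain grew. Some of those colonies may descend from residents such as Deinococcus, which can withstand heavy doses and multiply once the soil is wet. A treatment can remove nearly everything and leave enough to account for the result.

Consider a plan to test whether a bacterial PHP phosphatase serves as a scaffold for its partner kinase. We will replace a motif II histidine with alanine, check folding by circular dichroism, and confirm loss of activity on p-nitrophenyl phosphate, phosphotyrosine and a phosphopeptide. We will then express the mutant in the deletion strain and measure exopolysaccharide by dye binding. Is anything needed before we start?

This plan also depends on a disabling step having been complete. The substitution stands where the radiation did, and any surviving catalysis could produce polysaccharide that would be credited to scaffolding, just as native colonies are credited to the newcomer. Enzyme activity doesn't breed, however, and simply watching the same tests for longer may not expose it. The substrate needs to change.

A PHP mutant of this kind can be inactive on all three compounds and still strip its kinase about as thoroughly as wild type. Protein contacts may compensate for the damage, or a slow enzyme may have time to finish; the evidence is limited to endpoint assays of one enzyme. Before interpreting rescue, therefore, make the motif III arginine-to-alanine mutant as well, and incubate each with an equal mass of phosphorylated kinase for two hours at pH 8 with 1 mM manganese chloride. Blot beside wild-type and no-enzyme reactions, and complement with a mutant that leaves the kinase fully phosphorylated.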